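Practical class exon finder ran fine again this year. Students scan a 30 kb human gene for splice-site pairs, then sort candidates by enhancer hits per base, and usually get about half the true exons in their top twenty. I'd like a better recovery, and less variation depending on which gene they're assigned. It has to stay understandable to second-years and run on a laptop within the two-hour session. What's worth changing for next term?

I'd add splice-site strength to the ranking and score motifs against each candidate's own flanks. Enhancer density alone separates exons from decoys only modestly, and hits per base favours short candidates that get lucky. Have students score each donor over 9 bases (three exonic, six intronic) and each acceptor over 23 (twenty intronic, three exonic) with log-odds weight matrices built from known exons. That is just looking up numbers and adding them, it runs in seconds, and a sequence logo explains it. MaxEntScan does somewhat better if you can accept a supplied black box.

Real exons tend to have more enhancers and, especially, fewer silencers than their flanks, while most decoys resemble their surroundings. For each hexamer list, find the fraction of bases covered in the candidate (De), omitting three at each end, and in 100 bases per side (Di), skipping the 20 before and 6 after. Score (De - Di) / max(De, Di), or zero if both are zero. Positive enhancer and negative silencer scores favour an exon. Combine these with the site scores using logistic regression weights fitted beforehand on genes the class won't use.

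An alternative is a table giving each hexamer's log-odds of occurring in real exons versus intronic decoys. Sum it across the candidate and add it to the two site scores, starting at one sixth weight because overlapping hexamers count the same evidence repeatedly. Which ranking wins is uncertain, so try both on held-out genes.

Then add three simple filters. Restrict candidates to about 50 to 250 nt, accepting that a few real exons will be lost, and keep only the best of any overlapping set so that one locus can't fill the top twenty. Also discard candidates lying mostly in repeats, using the lowercase letters in the UCSC sequence, since antisense Alus are silencer-poor and mimic exons. If the exons are all coding, requiring one stop-free reading frame is another cheap gain.

Variation between genes probably comes largely from GC content, repeats and exon number. The flank comparison should absorb some of the composition differences. If you use hexamer tables, train separate ones for GC-rich and GC-poor genes. Assess only internal exons, since first and last exons lack one splice site. Run the finished script on about fifty genes and assign those with eight to twelve internal exons and similar recovery.

In class, have students add one feature at a time and plot recovery after each, so they see what each contributes. If time remains, precomputed SpliceAI results make a good comparison for discussing the exons they still miss.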